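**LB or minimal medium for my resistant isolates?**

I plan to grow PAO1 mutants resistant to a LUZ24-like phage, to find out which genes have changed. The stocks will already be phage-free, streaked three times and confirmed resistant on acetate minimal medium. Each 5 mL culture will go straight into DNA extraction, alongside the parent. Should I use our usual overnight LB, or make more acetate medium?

**Best answer**

Phage DNA in the reads would be the common worry, but your stocks are phage-free.

Switching medium does raise a fair question, because conditions that reduce a receptor can let sensitive cells pass for resistant ones. With these phages, exponential PAO1 can survive in LB and swamp the mutants, probably because it displays little of the receptor, Psl. Results vary between labs, so anyone selecting should check for clearing and keep the successful medium through validation.

That problem only matters when survival or binding is the readout. Yours is DNA sequence from purified clones. LB may well change their surfaces, but a mutation reads the same however much Psl is present. Inoculate each LB culture from one colony, grow overnight at 37°C, extract, and call variants against your parent.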